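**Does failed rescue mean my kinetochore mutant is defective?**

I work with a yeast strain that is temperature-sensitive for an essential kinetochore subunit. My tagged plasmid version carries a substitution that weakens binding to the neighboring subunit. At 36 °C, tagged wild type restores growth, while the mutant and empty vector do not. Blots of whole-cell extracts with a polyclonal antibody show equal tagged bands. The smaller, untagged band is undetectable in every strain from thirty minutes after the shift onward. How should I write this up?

You can write that the mutant fails to support growth at 36 °C.

The time to hesitate is when a temperature-sensitive protein survives the shift. It can then hold on to the partner and keep a weak binder out, making that mutant look worse than it is despite equal expression. If the protein assembles with itself, surviving subunits can also prop up a defective mutant. Either possibility calls for retesting in a depletion or deletion strain. Reports on these effects are mixed, so it pays to check each protein.

Your blot has already supplied that check. The untagged band is the chromosomal product, and it disappears early and stays away, including in cells carrying your mutant. You are effectively working in a depleted host, and building another would add little.

Go ahead with the ordinary analysis. Spot serial dilutions of several independent transformants beside wild type and vector, and show the blot alongside the plates. Keep the temperature in your claim, since the mutant might perform better in cooler conditions.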